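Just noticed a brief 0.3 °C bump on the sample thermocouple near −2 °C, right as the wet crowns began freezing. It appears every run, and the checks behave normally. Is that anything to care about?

No, that is the normal freezing exotherm. Water releases latent heat as it turns to ice, briefly warming the thermocouple. Seeing it near −2 °C in every run is reassuring, because it shows that freezing starts consistently, without deep supercooling.

With the checks behaving normally, carry on as you are. It is worth noting the onset temperature in your run log as a free check on nucleation, and you would only need to look closer if the bump disappeared or shifted several degrees colder.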